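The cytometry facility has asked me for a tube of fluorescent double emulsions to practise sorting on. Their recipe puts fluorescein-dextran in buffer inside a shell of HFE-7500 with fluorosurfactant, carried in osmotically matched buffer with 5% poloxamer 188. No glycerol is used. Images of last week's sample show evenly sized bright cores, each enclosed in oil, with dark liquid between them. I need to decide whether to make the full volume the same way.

The shell here is a fluorinated oil, and it is meant to stay on. There is no octanol to pull away and no lipid bilayer to expose, so the double emulsion is already the finished product.

That settles my one hesitation about 5% poloxamer without glycerol. The combination can destroy lipid vesicles while they separate from octanol. Even in that process, some laboratories suffer heavy losses and others have no trouble, for reasons still unknown. If I were making those vesicles, I would test a small lot for trapped dye and move to 0.1% w/v if they broke. These droplets never pass through that step, and last week's bright cores show that they hold their contents.

I will follow the facility's recipe as written. Cutting the surfactant could weaken the protection against coalescence, and I have no reason to encourage the oil to leave. As with any batch, I will inspect the first few microlitres for single fluorescent cores, complete shells and consistent diameter, then collect the full volume.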